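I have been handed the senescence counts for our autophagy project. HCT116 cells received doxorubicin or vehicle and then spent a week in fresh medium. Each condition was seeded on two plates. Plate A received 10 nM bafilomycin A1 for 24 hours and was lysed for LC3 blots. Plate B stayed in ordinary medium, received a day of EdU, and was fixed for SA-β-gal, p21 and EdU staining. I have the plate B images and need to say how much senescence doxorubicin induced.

SA-β-gal staining reports the activity of a lysosomal enzyme, so I need to know what the lysosomes in these particular cells have been through. A day of bafilomycin can leave the stain nearly blank a week after washout, even in cells that remain enlarged and rich in p21. If my stained cells had that history, I would drop SA-β-gal from the definition and score DNA content, size and arrest markers.

Here, though, the bafilomycin went only onto plate A, and those cells became lysate. Nothing on plate B met the inhibitor, so the usual score is appropriate.

I will set the blue intensity and p21 thresholds from the vehicle wells and hold them fixed. With the image labels hidden, I will count cells that are SA-β-gal-positive, p21-positive and EdU-negative, then divide by all cells scored. I will check that the wells are subconfluent, since crowding can itself turn cells blue. Then I will report the difference between doxorubicin and vehicle, with its spread across independent replicates.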